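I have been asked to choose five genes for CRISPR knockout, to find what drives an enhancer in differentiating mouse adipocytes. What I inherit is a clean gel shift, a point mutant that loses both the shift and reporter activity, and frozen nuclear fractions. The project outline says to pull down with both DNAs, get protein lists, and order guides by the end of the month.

The knockouts are wasted unless the binder is among my five. One pull-down per DNA could give me a long list of sticky proteins with no leader. Worse, striking out everything found on mutant beads could strike out the binder, since a little will stick there too.

So I need two rounds. I'll divide an active fraction, in gel-shift salt with titrated poly(dI-dC), between matched mutant and wild-type beads. After a cold hour, I'll move each supernatant to fresh beads of the other kind and incubate again. That takes junk out of both arms and takes the binder out of the arm ending on mutant DNA.

This design has a short track record, so I'll follow it by gel shift. The first wild-type beads should remove most activity. If the mutant beads do too, I need another approach.

After identical washes and stepwise salt elution, I'll submit the active second-round eluate and its counterpart, then rank by spectra and peptide numbers. Guides can wait until translated candidates, alone or combined, reproduce the shift.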